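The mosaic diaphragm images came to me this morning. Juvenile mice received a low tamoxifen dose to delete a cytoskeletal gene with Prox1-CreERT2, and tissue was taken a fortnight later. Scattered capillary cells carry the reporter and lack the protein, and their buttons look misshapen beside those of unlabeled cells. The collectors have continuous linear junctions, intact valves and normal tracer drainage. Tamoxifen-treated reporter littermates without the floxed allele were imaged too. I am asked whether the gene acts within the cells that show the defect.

A hasty verdict that a pan-lymphatic driver can never show cell autonomy would throw away a good experiment. That worry applies when deletion wrecks the collectors, because capillaries feeding them can lose their orderly buttons whatever their own genotype. Here the collectors are intact and draining. Sparse deletion in a working network is just the design my question calls for, so I can score it as an ordinary mosaic.

I will locate blind-ended capillaries and measure the length, spacing and orientation of buttons around the protein-negative cells. I will do the same for nearby cells that retain the protein, keeping shared borders in a separate category because both cells contribute to them. The littermates will give me the normal range and show whether labeled cells differ for reasons unrelated to the deletion. Each mouse will contribute one paired difference per measure.

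If abnormal buttons consistently follow protein loss while the other cells stay within the normal range, I will conclude that the requirement is cell-autonomous.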